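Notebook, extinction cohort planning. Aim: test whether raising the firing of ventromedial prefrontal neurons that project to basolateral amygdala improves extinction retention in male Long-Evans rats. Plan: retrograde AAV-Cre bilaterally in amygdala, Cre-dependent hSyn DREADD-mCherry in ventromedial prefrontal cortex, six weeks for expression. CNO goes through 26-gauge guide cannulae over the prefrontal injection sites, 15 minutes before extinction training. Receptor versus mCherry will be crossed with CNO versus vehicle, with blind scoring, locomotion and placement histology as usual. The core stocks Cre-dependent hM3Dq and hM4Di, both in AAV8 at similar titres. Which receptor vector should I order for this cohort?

The aim is to raise firing, so the receptor's coupling has to push in that direction. hM3Dq signals through Gq and phospholipase C, which depolarises cortical pyramidal cells and makes them more responsive to their inputs. hM4Di signals through Gi, lowering excitability and transmitter release. That would tell me whether the pathway is needed for extinction, which is a different question from whether driving it helps.

Could the delivery route alter that? Cre travels back from the amygdala, so the receptor will be made in prefrontal neurons projecting there, and my cannulae sit over their cell bodies and dendrites. That is where I want Gq signalling if the goal is more spikes. Six weeks is ample for AAV8 expression, and a local infusion fifteen minutes beforehand should be acting as training begins. These cells may also send collaterals elsewhere, but I have framed the hypothesis around the neurons themselves, so collateral output is part of what I am testing.

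The activated rats will also have cannula damage, an infused volume, viral protein and CNO in their cortex, any of which might shift freezing. However, all four groups get surgery, virus and an infusion, and the mCherry rats given CNO will reveal effects of the drug or any clozapine formed from it. Receptor rats given vehicle cover effects of expression alone. A benefit from activation should therefore appear as an interaction between vector and drug, which the crossing already lets me test.

Excitation might make rats move more and so look less afraid during training. I am already measuring locomotion, though, and the outcome that matters is retention in a later session, after the infusion has worn off. Spread into prelimbic cortex could work against extinction, but placement histology will show where the tips and labelled cells lie, and it has no bearing on receptor choice.

I am confident the design fits the question as written. I will order the Cre-dependent AAV8 hSyn hM3Dq-mCherry.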